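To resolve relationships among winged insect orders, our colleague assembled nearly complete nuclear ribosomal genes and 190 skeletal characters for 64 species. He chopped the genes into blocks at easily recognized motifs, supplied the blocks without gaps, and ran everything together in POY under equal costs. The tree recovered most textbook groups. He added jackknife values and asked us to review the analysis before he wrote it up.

The main weakness is that every nucleotide could be repositioned to suit the skeletal characters. Genuine molecular disagreement can vanish this way despite equal costs. We recommend a rerun, in which steps 2 to 4 matter most.

1. Build a secondary-structure alignment from templates, within groups and then across them. Fold unclear parts with Mfold or RNAalifold, and verify stems by compensatory substitutions.

2. Freeze regions that align confidently in all taxa, usually most sites. Read them as prealigned, retaining gaps as a fifth state under equal costs.

3. Supply each variable loop, length-changing stem, or slipped pairing as a separate unaligned fragment. Join variable stem tips to their terminal loops.

4. Separate alternative structures and insertions in different helices, since they are not homologous. Score a helix's presence as one character, and exclude bases of novel helices lacking counterparts.

5. Search all partitions together, weighting morphology one under equal costs.

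6. When trying other costs, change them only in ambiguous regions. Set morphology's weight to molecular tree length under that scheme divided by molecular length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.

7. Give Bremer support. Jackknifing under direct optimization samples entire fragments and is not comparable with site jackknifing. Neither support measure reflects alignment uncertainty.

8. Run fixed sites, all molecules, and morphology separately. Compare constrained and unconstrained combined searches, ideally with a second morphological matrix too. Distrust results where strong molecular clades disappear and implied alignments follow the morphology.

His original tree will probably be slightly shorter, which is no reason to keep it, because freer alignment lowers cost. The checks matter because the supporting evidence is slim and shows stability rather than accuracy. Structural errors become permanent, and morphology can still affect the unfixed regions.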